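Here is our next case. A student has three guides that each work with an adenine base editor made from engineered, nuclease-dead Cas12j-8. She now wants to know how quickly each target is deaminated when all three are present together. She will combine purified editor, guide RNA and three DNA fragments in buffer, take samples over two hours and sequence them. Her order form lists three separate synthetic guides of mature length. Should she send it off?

In HEK293T cells, this kind of editor works well from a plain repeat-spacer array, even though its RuvC site, which Cas12j uses to process arrays in vitro, is dead. For a transfection, then, insisting on separately released guides can waste effort. But our student is using purified protein in buffer. There the RuvC requirement applies, and she has no reason to expect anything in her tube to process an array. So yes, she should order the three mature guides, load the editor with each, combine the complexes and run her time course.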